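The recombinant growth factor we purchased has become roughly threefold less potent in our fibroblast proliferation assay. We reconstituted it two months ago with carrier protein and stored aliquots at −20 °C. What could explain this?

My best bet is gradual loss of activity in storage. Two months at −20 °C is within many suppliers' limits, but some factors decline sooner, especially in a frost-free freezer, after repeated thawing or when stored dilute. Carrier reduces adsorption but doesn't prevent oxidation or aggregation.

The next possibility is that the assay has drifted. Later-passage fibroblasts, a new serum lot, higher seeding density or mycoplasma can all weaken the response. Also check whether your handling has changed, as diluting without carrier or keeping the factor in warm medium can lower the real dose.

To separate these, run full dose-response curves of an old aliquot and a freshly reconstituted vial, ideally from the same lot, on one plate with a 10% serum control. If only the old aliquot is weak, storage is responsible. If both are weak, thaw early-passage cells and return to your earlier serum lot. Threefold can fall within variation between runs, so this direct comparison matters.

Reconstitute the new vial in the datasheet's buffer, typically at 100 µg/mL with 0.1% BSA, and keep single-use aliquots of at least 10 to 20 µL in low-binding tubes at −80 °C. If fresh material also underperforms on healthy cells, send the supplier the lot number and curves and request a replacement.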